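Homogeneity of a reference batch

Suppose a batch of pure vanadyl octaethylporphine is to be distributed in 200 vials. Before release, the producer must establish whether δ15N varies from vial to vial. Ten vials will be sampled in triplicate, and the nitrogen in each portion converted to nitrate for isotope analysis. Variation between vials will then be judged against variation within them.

Preparation scatter can hide real differences between vials, so each step must earn its place. The conventional 6 h UV pretreatment adds solvent nitrogen, and it makes δ15N slightly less reproducible for pure chlorin standards. Whether it also adds scatter here needs checking. It is known, however, that 0.05 M persulfate in 0.5 M NaOH oxidizes nearly all the nitrogen of vanadyl octaethylporphine to nitrate with no irradiation.

The analyst therefore begins with a single solution from one vial, which keeps vial differences out of the test. It is dispensed at the intended load, and half the portions receive 6 h of UV in dichloromethane. All are dried under high-purity N2 and digested together, with separate procedural blanks for each treatment. The reagent contains 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL. Bulk particle methods supply a provisional autoclave cycle of 55 min at 120°C.

UV is retained if the untreated portions yield less nitrate or a different δ15N after blank correction. When both quantities agree to the precision required for release, all thirty portions are prepared without it.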